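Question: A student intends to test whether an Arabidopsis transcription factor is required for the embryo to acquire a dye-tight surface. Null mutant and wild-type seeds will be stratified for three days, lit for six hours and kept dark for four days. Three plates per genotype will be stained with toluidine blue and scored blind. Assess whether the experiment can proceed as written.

Model answer: The hypothesis and the sample belong to different stages of life. When time and growth separate them, a defect acquired on the way looks the same as one present from the outset. Here germination and hypocotyl extension intervene, and may overstretch a fragile cuticle. A mutant with normally sealed embryos can give blue seedlings, so the student risks declaring the factor necessary for an embryonic barrier that forms without it.

The main sample should be embryos dissected when they fill the seed, before drying. Timing is critical, because wild type remains permeable at heart stage despite a continuous-looking cuticle, and only starts tightening around mid torpedo. The student should mark flowers, choose an age when wild type largely excludes dye, and confirm that mutants are equally advanced. Many uninjured embryos should then receive one minute in 0.05% toluidine blue with 0.4% Tween 20, five rinses and blind scoring.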